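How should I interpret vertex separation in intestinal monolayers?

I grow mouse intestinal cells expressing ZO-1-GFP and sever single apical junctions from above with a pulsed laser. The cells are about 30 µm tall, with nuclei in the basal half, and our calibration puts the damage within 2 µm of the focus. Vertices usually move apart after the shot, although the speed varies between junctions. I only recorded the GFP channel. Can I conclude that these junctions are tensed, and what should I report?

Movies like yours arise when a junction has been pulling its two vertices together against the pull of its neighbours. Severing it removes one side of that balance, and the vertices separate.

There is a setting where separation can mislead. In very flat, overlapping cells, such as those of the fly amnioserosa, nuclei often lie immediately under junctions. Cuts that catch a nucleus there are associated with outward movement in tissue that otherwise moves inward, so a nuclear channel is needed for aiming and interpretation. Your nuclei are roughly 15 µm or more below the apical surface, and your damage reaches 2 µm. They are out of range, and you have no reason to repeat the work with another label.

So yes, interpret the recoil as tension. Measure the distance d between vertices and calculate initial speed as (d after − d before)/Δt, using the earliest frames. Check uncut junctions over the same interval and summarise by independent culture. Speed also depends on drag, so comparing tensions this way assumes similar material properties.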